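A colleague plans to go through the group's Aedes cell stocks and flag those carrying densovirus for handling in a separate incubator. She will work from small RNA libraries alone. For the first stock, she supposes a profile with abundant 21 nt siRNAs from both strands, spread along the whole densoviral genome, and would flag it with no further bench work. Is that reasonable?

Her plan for this stock is sound. Sequencing can mislead when a profile is empty, since a mosquito stock can be densovirus-positive by RT-PCR without detectable viral small RNAs, as is known in Mos55 cells. A blank library would therefore call for a direct test. The profile she describes, though, has plentiful siRNAs from both strands across the genome, which is positive evidence of the virus. The concern about missing reads does not apply, and RT-PCR is unnecessary for this decision. She should flag the stock and move it to the separate incubator.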